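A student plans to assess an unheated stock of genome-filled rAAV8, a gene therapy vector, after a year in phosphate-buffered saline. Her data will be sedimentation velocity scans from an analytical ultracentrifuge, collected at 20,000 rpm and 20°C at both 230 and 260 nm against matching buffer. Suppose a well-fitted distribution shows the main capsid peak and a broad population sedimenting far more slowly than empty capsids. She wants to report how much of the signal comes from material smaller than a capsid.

**Question 1. These data come from particles moving through solution. Why does that matter?**

It determines whether the broad population can be taken at face value. Misleading small species are a problem in mass photometry, which weighs particles as they meet a coverslip. There, unheated full rAAV8 in phosphate-buffered saline on bare glass yields a spread below 2 MDa even from stocks with no fragments detectable in the centrifuge. The spread tracks capsids detaching, and fleeting contact with the glass is the likely, though unproven, explanation. The student's measurement involves no counting of landings or detachments. Her slow boundary is absorbing material travelling through the liquid.

**Question 2. How should she obtain her number?**

She should use the ordinary analysis. First, she takes the fitted sedimentation coefficient distribution at 230 nm and marks the full capsids, any empty capsids and any faster aggregates. Second, she integrates the slow region lying well below the empty capsid position. Third, she divides that area by the total area of the distribution and multiplies by 100. Finally, she repeats the integration at 260 nm with the same limits.

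The ratio of the slow region's areas at the two wavelengths helps describe its composition, since DNA absorbs relatively strongly at 260 nm and protein at 230 nm. Her percentages are shares of absorbance, so each should be given with its wavelength.

**Question 3. Does she need a further experiment before reporting smaller material?**

She does not. Plotting negative masses, which is how a mass photometry user reveals detachment, has no counterpart in these scans. Sedimentation velocity is also the very measurement that such a user would turn to for confirmation. Whatever produces the spread on a coverslip, she has direct evidence from solution. She should integrate the slow population and report it as material smaller than intact capsids.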